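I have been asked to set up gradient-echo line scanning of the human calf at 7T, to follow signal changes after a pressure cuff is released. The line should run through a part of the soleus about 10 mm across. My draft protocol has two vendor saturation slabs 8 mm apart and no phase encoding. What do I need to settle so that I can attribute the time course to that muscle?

I need the width that actually contributes signal. In human brain line scanning at 7T, a vendor pair leaves a line wider than its gap, and the excess differs between set-ups. I will assume the same in the calf. Any surviving signal from neighbouring muscle will be summed into my trace, however neatly the planning box fits.

After shimming and adjusting transmit voltage on the soleus, I will collect phase-encoded FLASH with the slabs on and off. Averaging ten central profiles will give me the full width at half maximum, the leakage beyond it and the fraction of centre signal retained.

I should begin at my +8 mm gap, since every reduction costs signal from the muscle I want. Overlap is an option only while enough of that signal survives. Four custom bands would be my starting point for a 4 mm line, but this target does not call for them.

I expect the first profile to exceed 8 mm. If it also exceeds 10 mm, I will step the gap down and keep the largest one whose measured line fits the muscle with usable centre signal.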